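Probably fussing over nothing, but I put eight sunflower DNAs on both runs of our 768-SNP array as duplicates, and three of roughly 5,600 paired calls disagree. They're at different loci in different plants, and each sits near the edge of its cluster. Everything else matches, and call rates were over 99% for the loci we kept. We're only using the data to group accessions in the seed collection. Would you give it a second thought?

No, that's a very good result. Three disagreements in 5,600 is about 0.05%, or 99.95% concordance. Isolated calls at cluster edges are ordinary scoring noise, whereas a sample swap or a bad assay would pile up mismatches in one plant or locus. It won't affect how your accessions group.

Set those three calls to missing, keep the loci, quote the concordance in your methods and carry on. If you later look for redundant accessions, allow two or three mismatches between plants, since even the same DNA doesn't always match perfectly.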